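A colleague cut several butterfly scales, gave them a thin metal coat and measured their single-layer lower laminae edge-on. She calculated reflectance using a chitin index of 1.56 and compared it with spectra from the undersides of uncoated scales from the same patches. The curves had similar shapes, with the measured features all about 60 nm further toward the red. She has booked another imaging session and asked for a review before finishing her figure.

Most people would first recut the scales or correct for tilt and coating. However, a 5° tilt hides only about 1 nm, and subtracting the coating widens the gap. Lamina spectra commonly sit 40–80 nm redward of calculation, as though the film were 20–25 nm thicker, so her sections may well be sound.

She should keep the index at 1.56, pair sections with spectra across several thicknesses, and fit one wavelength offset to add to her predictions. Since not every laboratory finds this shift, she should verify it on specimens excluded from the fit.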